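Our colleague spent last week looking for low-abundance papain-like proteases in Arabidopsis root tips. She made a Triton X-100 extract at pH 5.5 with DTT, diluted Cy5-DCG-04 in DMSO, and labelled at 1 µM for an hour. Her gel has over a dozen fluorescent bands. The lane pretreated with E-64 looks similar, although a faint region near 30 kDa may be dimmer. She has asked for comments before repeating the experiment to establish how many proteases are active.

The natural next move is to add more probe or label for longer to bring up that faint region. Either may just strengthen the bands that ignore E-64, and those cannot be counted as proteases.

The step to change is the DMSO dilution, which left the probe as its ethyl ester. That form suits entry into cells, but in extracts with few targets it can label mostly bystanders. She should convert it to the free acid immediately before the repeat. One volume of 1 mM stock, eight of water and one of 100 mM NaOH, kept dark at room temperature for just one hour, gives 100 µM probe. She can then label at 1 µM as before.

Her next gel needs four equally loaded lanes: ester and acid, each with and without a 30-minute pretreatment with 10 µM E-64. The acid should keep the competed bands and weaken the others. This check matters because the evidence is limited and plant enzymes may differ. If competed bands remain faint, a time course will show where they best exceed background.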